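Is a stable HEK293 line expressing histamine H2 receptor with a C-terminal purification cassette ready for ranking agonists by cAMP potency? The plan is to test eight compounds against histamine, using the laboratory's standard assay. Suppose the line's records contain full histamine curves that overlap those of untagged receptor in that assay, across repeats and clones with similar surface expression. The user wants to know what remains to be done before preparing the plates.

The line is ready, and the cassette can stay where it is.

Trouble arises when a tag reduces agonist potency and validation looks only at antagonist binding or a saturating dose. The known example is human A2A in stable HEK293 lines. With a bulky protein G/streptavidin-binding peptide cassette on its tail, it binds antagonist tightly and reaches a comparable cAMP maximum, yet takes about 20 to 30 times more agonist than with the cassette at the N-terminus.

The records for this H2 line already answer that concern. Full curves would reveal a move to higher concentrations, and these overlap. The reference is untagged receptor, and surface expression is similar, so a difference in receptor number is not disguising a loss of potency. The tag therefore preserves potency in the very assay you intend to use.

Carry out the ranking in the normal way.

1. Grow and plate the tagged cells under the conditions used for the recorded curves.
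2. Prepare a dilution series of each compound, wide enough to define its baseline and plateau.
3. Include vehicle wells and a histamine series on each plate as the routine reference.
4. Stimulate for the standard time and measure cAMP, keeping readings within the range of the assay's calibration curve.
5. Fit each concentration-response curve to obtain its half-maximal concentration, or EC50, and its maximum.
6. Repeat on independent days. Rank the compounds by EC50, with the lowest being the most potent, and report each maximum relative to histamine.
7. Describe the construct in the methods and refer to the existing comparison with untagged receptor.

Moving the cassette would cost a round of cloning and selection, and would replace a validated line with one that still needed testing. Prepare the plates with the cells you have.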